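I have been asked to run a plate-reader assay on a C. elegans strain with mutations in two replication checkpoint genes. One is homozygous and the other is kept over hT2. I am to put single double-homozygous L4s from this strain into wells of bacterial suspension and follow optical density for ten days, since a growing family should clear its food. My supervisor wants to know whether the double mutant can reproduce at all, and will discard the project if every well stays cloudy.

Before I fill a plate, I should work out what cloudy wells would allow me to say. Every founder will come from one balanced strain, so I could run ten plates and still have tested just one way of making this mutant.

I know that slx-1; him-6 worms leave no viable offspring when their mothers come from an nT1 stock, yet keep going for generations from an hT2 stock. It is tempting to feel safe because mine uses hT2. But that success concerns particular DNA repair combinations, and I would be guessing if I extended it to these genes. Equally, my mutant might simply be unable to reproduce.

Here is what I will do.

First, I will run the assay with wild-type and single-mutant controls and inspect the cloudy wells under a microscope, since a few slow larvae might barely change the reading. If I find breeding animals and confirm their genotype, I have my answer.

Second, if I find none, I will tell my supervisor that homozygotes from this hT2 strain gave no viable progeny, and ask her to hold off discarding anything.

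Third, I will outcross the strain and recover double heterozygotes without hT2. I will single their offspring, let them lay, and then genotype them at both loci. If the genes are unlinked, only about one in sixteen will be right, so I will need around 160. If that proves impractical, I will rebuild over a different balancer.

Fourth, I will count eggs and hatchlings directly on agar for about ten whole broods, next to homozygotes from the original strain under identical conditions.

Fifth, I will transfer any hatchlings and watch whether they grow up and have offspring of their own.

I will recommend closing the project only if both derivations give zero. If the rebuilt worms breed, they go into the plate reader and we carry on.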